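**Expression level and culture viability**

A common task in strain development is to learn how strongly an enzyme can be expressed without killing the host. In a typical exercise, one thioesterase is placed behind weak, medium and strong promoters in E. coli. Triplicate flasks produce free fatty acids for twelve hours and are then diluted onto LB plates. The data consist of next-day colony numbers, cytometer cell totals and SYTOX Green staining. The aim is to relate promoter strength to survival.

Each visible colony records two events: a cell survived, and it resumed division soon enough to be seen. Fatty acid stress can postpone the second event by days, to a different extent in each construct. A next-day trend across promoters may consequently shrink or even invert as the stragglers appear.

Retain the whole dilution series on the bench, loosely bagged, with sterile plates and an inactive-enzyme control. Tick off fresh colonies each day until every construct shows two consecutive days without an increase. Five days is a sensible initial allowance, but it is not well established, and the tallies must decide.

From plates bearing 30–300 colonies at the end, divide the count by the plated volume in milliliters and by the dilution fraction. Divide again by total cells/mL, and plot this culturable fraction against promoter strength. Plot recovery time separately, since slow constructs can have either high or low survival.

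Report the staining beside these results. It cannot replace the wait, because many cells with intact membranes may never yield colonies.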